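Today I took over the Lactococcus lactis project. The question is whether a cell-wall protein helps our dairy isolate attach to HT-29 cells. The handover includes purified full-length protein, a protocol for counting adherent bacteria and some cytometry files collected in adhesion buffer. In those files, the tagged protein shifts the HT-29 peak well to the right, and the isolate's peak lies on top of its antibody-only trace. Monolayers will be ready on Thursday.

The standard move is to add the whole protein and look for reduced adhesion, which can fail if the protein also sticks to bacteria and ties them onto the monolayer. That requires binding at both ends. Here the lactococci stain no more than they do with antibody alone, so there is nothing to form the link. I will use the preparation I was given, with no new construct.

On Thursday I will add bacteria together with 0.1, 1 or 10 µg/ml of either the candidate or an unrelated protein. After an hour I will wash and count bacteria per cell. Dividing the candidate value by the control value gives R, and 100 × (1 − R) gives percent inhibition.

A fall will mean that the protein occupies sites the isolate uses, although relatives of the protein might use them too. I would follow that with deletion and complementation if possible. Should nothing change, I will check that the dose saturates the cells, then consider redundant adhesins and test a second line.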